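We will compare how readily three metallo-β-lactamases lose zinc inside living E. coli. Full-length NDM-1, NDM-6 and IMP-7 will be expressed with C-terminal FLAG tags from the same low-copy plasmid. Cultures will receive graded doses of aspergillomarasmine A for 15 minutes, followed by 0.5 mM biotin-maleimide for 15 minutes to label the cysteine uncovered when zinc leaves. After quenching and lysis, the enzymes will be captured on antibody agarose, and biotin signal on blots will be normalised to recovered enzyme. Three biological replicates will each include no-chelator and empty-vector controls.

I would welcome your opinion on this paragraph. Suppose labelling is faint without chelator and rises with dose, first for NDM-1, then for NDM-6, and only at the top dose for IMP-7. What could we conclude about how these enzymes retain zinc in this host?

I first wonder whether the same biotin signal means the same zinc loss in each enzyme. Normalising to recovered protein corrects for capture, but not for how readily the uncovered cysteine reacts. NDM-1 and NDM-6 differ by one residue, so that should largely cancel. IMP-7 has different active-site surroundings and is soluble rather than membrane-anchored. Still, all three face the periplasm, and 0.5 mM maleimide for 15 minutes is generous for an exposed thiol. IMP-7 would have to react far more slowly to hide substantial zinc loss, and poor reactivity should mainly lower the curve's height rather than shift its onset.

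Next I consider degradation of zinc-free enzyme, which would remove the very molecules being counted. Reversing the order would require preferential destruction of much of the NDM-6 or IMP-7 within half an hour, which should show as fading FLAG bands. NDM-1 is the likeliest to be degraded, and that would understate the difference.

Could FLAG affect the enzymes unequally? It would need to disturb folding or zinc binding substantially, yet it sits away from both the export signal and the metal site. Faint baseline labelling that rises with chelator is what I expect of folded, zinc-loaded protein, so I doubt it matters.

I would conclude that, under this chelator challenge in E. coli, NDM-1 loses zinc most readily, NDM-6 retains it better, and IMP-7 retains it best. This ranks retention at the cysteine-containing site in living cells, without giving binding constants or showing that both zinc ions have left.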